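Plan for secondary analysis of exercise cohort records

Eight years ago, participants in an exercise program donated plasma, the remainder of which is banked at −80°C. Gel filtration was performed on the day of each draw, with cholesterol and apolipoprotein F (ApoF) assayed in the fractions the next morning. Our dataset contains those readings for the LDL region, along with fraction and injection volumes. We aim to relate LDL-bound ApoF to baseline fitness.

Most analysts would simply total the ApoF in the LDL fractions, and that is correct here. Adding a 96 kDa peak becomes necessary when plasma is separated after many months frozen, during which ApoF migrates off LDL. Although this cohort is old, its readings came from fresh plasma.

We will therefore sum concentration times volume over the cholesterol-defined LDL peak, divide by the plasma volume injected, and regress the result on baseline fitness. No storage adjustment will be applied, since the banked remainder contributes no measurements.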